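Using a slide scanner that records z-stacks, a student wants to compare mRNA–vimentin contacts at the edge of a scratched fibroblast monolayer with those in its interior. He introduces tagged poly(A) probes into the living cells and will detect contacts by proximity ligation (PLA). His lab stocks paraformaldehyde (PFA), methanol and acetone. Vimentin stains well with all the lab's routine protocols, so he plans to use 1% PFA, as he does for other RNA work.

Question 1. Why might his plan miss contacts?

Answer. PFA can reduce mRNA–vimentin PLA signal without changing how the filaments stain, and preparing it in cytoskeletal buffer does not help. Good immunofluorescence therefore cannot identify the better fixative.

Question 2. What should he do instead, and will he lose the RNA signal?

Answer. His probes are bound before fixation, so he should cater to the protein. After a 15-minute recovery in medium, he should apply cold methanol for 10 minutes and cold acetone for 2. He can expect more PLA signal and a similar probe volume.

Question 3. Given that this has not been established for most antibodies, how can he confirm it?

Answer. He should perform PLA with both fixatives, score puncta divided by probe volume in about 30 cells apiece, and repeat. Each fixative needs an untagged-probe control and a vimentin-disruption control (4 hours in 6 mM acrylamide), both of which should be nearly blank. He should choose the strongest specific signal compatible with retained RNA and intact filaments.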